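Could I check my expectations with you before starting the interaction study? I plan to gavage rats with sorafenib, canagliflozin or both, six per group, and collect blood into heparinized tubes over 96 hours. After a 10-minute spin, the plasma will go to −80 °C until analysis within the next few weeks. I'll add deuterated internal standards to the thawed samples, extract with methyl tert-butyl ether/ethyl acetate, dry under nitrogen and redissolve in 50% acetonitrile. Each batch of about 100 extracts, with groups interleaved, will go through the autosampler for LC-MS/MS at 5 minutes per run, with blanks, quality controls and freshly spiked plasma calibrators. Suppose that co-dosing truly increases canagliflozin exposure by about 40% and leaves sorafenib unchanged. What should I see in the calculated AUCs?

The main difference between your samples and calibrators is their history. The samples are frozen, stored and thawed before the internal standards go in, whereas the calibrators are fresh, so any loss during that period goes uncorrected. However, both drugs are fairly stable in plasma, and a few weeks at −80 °C should cost little. An equal fractional loss in all groups would also cancel in the AUC ratio. To erase a 40% increase, co-dosed samples would have to lose about 29% more of their canagliflozin than the comparison samples, and nothing here suggests that.

The extracts then wait for up to about eight hours, since 100 runs take 500 minutes. Neither drug should degrade much in 50% acetonitrile over that time. The deuterated standards are present by then and track degradation, evaporation and instrument drift, while interleaving prevents any remaining trend from falling on one group.

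Co-dosed samples also contain the other drug and its metabolites. Any ion suppression should affect each analyte and its nearly co-eluting standard alike. Canagliflozin's glucuronides could in principle release parent drug, but they are relatively stable ether conjugates that extract poorly into your solvent, so they are unlikely to contribute appreciably.

You should see a canagliflozin AUC about 1.4 times that of the canagliflozin-only group, and a sorafenib AUC ratio near 1.0, with absolute values close to the true ones within ordinary assay error. With six rats per group, variation between animals will probably blur those ratios more than anything in the handling does. I would go ahead as planned.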